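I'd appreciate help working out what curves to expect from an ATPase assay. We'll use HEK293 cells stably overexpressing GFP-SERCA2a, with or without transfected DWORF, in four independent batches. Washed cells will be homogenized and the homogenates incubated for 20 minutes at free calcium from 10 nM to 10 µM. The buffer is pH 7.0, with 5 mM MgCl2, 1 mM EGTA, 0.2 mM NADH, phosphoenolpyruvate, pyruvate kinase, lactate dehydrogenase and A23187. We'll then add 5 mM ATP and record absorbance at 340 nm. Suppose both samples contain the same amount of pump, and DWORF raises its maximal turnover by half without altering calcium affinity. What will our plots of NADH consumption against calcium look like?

I first wonder whether other enzymes in the homogenate could swamp SERCA2a. Most background ATPase and NADH oxidase activity changes little over this calcium range with millimolar magnesium present, so it mainly raises the baseline. Endogenous calcium pumps contribute perhaps 10 nmol/min/mg against roughly 100 for overexpressed SERCA2a, which would only trim a 50% increase to about 45%.

Could NADH run out during preincubation? Assuming 10 µg of protein in 200 µL, I have 40 nmol. Background oxidation at roughly 10 nmol/min/mg uses just 2 nmol in 20 minutes, and the pump then uses about 1 to 1.5 nmol/min, leaving ample time for initial slopes. ATP is regenerated, and A23187 prevents calcium from accumulating in the vesicles.

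I therefore expect two sigmoidal curves of NADH consumption rate against log calcium. They should share a baseline at 10 nM, reach half-maximum at the same concentration, roughly a few hundred nanomolar, and level off at a few micromolar. With DWORF, the rise above baseline should be about 1.5 times as large, although the raw plateaus will differ by less because of the shared background. After baseline subtraction and normalization to their own maxima, the curves should overlap.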